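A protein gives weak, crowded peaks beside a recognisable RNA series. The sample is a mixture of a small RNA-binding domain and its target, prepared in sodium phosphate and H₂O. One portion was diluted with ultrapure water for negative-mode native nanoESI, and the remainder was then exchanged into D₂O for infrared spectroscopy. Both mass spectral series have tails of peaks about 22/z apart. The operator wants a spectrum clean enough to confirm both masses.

The likely cause is ordinary sodium carryover from the buffer. When a sample is sprayed from D₂O, the solvent itself can suppress protein anions even after desalting, and a matched H₂O run is needed. Here the portion for mass spectrometry was taken before any D₂O was introduced. It contains a known sodium source, and both components carry adducts, so routine desalting is the right response.

1. Exchange the sample into about 150 mM ammonium acetate near neutral pH, made with high-purity reagent and H₂O. Use two successive desalting spin columns or several rounds of centrifugal filtration, with a cutoff that retains both components. This step matters most, because dilution alone leaves the ratio of sodium to analyte unchanged.
2. Check recovery by UV absorbance, and adjust the concentration to a few micromolar. Keep solutions in clean plastic, since storage in glass can add sodium.
3. Spray a buffer blank to check for salt clusters, then load the sample into a fresh, fine emitter. Use the lowest voltage that maintains a stable spray.
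4. Increase in-source activation gradually until the peaks sharpen. Reduce it if the RNA fragments or a complex of interest dissociates.
5. Assign at least two charge states per component. For each adduct-free negative ion, calculate the neutral mass as z × (m/z + 1.0073), where z is the magnitude of the charge. Compare the results with the expected masses, and look for the complex as well.
6. Record positive mode if the protein remains faint, since many proteins respond better in that polarity.

The problem is resolved when the adduct tails shrink and the charge states agree on each mass. If the tails persist, repeat the exchange with fresh buffer. If they disappear but the protein stays weak, check by gel whether it was lost during cleanup. Use the spectrum to establish identity, and measure proportions separately.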